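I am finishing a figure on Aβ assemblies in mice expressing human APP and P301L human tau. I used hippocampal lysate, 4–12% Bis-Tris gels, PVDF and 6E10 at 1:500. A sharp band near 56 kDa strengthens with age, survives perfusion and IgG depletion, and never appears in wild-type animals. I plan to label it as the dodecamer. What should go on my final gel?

Your most important addition is lysate from a mouse expressing human tau without human APP. Such tissue can give a 6E10 band around 55 kDa. If tau is responsible, it would pass every check you describe, including the rise with age, and your whole dodecamer signal could be misassigned. The evidence is an unconfirmed observation in one line, so test your own material.

1. Obtain rTg4510 or JNPL3 tissue, which shares your tau mutation. Match age, region and extraction, and isoform where possible.
2. Run it beside your samples, an APP transgenic without human tau, wild-type and synthetic Aβ.
3. Probe duplicates with secondary alone and for total human tau. A blank control reassures only if its tau level equals or exceeds yours.
4. If the tau-only band needs 6E10 and comigrates with tau, leave your matching band out of Aβ totals. Do not subtract, because expression differs between lines.
5. Before labeling it, compare tau immunodepletion with mock depletion, and try recovering it with Aβ40 or Aβ42 end-specific antibodies.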